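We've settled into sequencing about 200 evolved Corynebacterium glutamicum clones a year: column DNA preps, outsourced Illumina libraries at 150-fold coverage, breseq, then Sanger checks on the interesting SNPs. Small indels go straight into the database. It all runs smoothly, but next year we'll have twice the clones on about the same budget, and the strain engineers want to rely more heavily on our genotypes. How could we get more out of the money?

I'd drop to about 60-fold coverage, negotiate cheaper libraries, and move the Sanger effort from clear SNPs to uncertain calls. Get an itemised quote first, because library preparation often costs more than the reads, so lower depth alone probably won't halve your cost per clone.

- Order about 200 Mb per clone, which is ample for consensus calls on a 3.3 Mb genome. First downsample 20 existing datasets and check that breseq recovers the same mutations, including junctions. Top up samples below about 30-fold, and keep high depth for mixed populations.

- Submit in batches of 96 and get annual quotes for 400 reduced-volume tagmentation libraries with unique dual indexes. Making them yourselves pays only if you have spare hands. Plate-based bead extraction also saves money, but pilot it with lysozyme pretreatment, since C. glutamicum lyses reluctantly.

- Stop confirming well-supported SNPs in unique sequence, which are almost always real. Apply the same evidence standard to the indels that now go in unchecked. Most will be sound, but inspect those in homopolymers or repeats, or with mixed support. Sanger checking 20 to 30 varied past calls will help show which kinds need routine attention.

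- Flag short duplications, including past entries, that match the target-site lengths of your insertion sequences (IS) or recur at one size across unrelated loci. Many elements duplicate their target, and breseq can report just that, omitting the kilobase or so between the copies. This may depend on your version and annotation, so check for clipped reads matching IS ends and PCR across a few sites beside the ancestor, allowing extension for several extra kb. Record them as probable IS insertions until checked.

- Review breseq's unassigned junctions, missing coverage and coverage plots. IS insertions and amplifications can be absent from the main mutation table, and a missed mutation can cost the engineers a whole rebuild.

- Give each ancestor a polished long-read assembly if it lacks one, with its IS elements annotated. Otherwise, save long reads for clones with unresolved junctions or unexplained phenotypes.

- Record the evidence and verification status of each database entry. Before anyone builds on a clone, check one distinguishing mutation from the freezer stock to catch sample swaps.

If the quotes still don't fit, sequence fewer clones per population while keeping as many independent populations as possible. Siblings mostly repeat information, whereas genes hit in separate lineages are the engineers' best leads. Hold back about 10% of the budget for repeats and follow-up.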